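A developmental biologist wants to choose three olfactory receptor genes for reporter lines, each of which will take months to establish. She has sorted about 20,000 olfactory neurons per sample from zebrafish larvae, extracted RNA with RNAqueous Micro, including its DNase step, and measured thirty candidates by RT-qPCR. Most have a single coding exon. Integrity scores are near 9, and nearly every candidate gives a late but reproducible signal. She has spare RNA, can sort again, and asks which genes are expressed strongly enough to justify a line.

Such signals arise from any template the primers can copy. Lysis releases genomic DNA alongside RNA, and primers within one exon amplify both. RNAqueous Micro's bundled DNase can leave enough DNA to make a silent gene look active, and some can survive a second digest. Establish the background before ranking candidates.

1. Test the spare RNA as in step 4. For new samples, use RNeasy Plus Micro, whose gDNA Eliminator column alone removes nearly all DNA at low input. This preference rests on limited evidence from whole embryos, so confirm it in neurons.

2. Sort directly into lysis buffer. The maximum cell number is the buffer volume divided by the measured volume per sorted cell. Use more buffer if necessary.

3. Make about five extractions with the removal step and five without. Split every eluate, and digest half with a heat-labile, double-strand-specific DNase such as Heat&Run.

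4. Run qPCR on 2 ng of each RNA without reverse transcription, alongside no-template controls. Target a reference gene, with primers that amplify genomic DNA, and a multicopy repeat. The repeat is essential because its many copies reveal residue that the gene assay misses. Within each assay, the fraction remaining is approximately 2^(Cq untreated − Cq treated).

5. A weak repeat signal alone means trace DNA, and further digestion is optional. If the reference gene also amplifies, add the digest and retest. Expect to need it with RNAqueous.

6. Check yield and integrity by high-sensitivity capillary electrophoresis, aiming for a score of at least 8. Since that mainly reflects ribosomal RNA, also assay both ends of one transcript in oligo-dT-primed cDNA. Cq(5′) − Cq(3′) should be about one cycle or less, depending on the assay.

Then remeasure the receptors in RNA that passes, and shortlist only those clearly above their own controls without reverse transcriptase.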